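Counting organoids should tell you whether newborn or adult mouse pituitary has more capacity for growth. From my reading, the answer depends on the medium. The adult formula suppresses newborn cells so that the ages look similar, while a stripped-down formula puts the newborns far ahead.

I've also been reading about drugs embedded in the polymer HPMCAS-HF. They can outperform plain crystals in standard simulated gut fluid, then lose that edge at the lower pH of a fed monkey's intestine, probably by crystallizing inside the undissolved polymer. What I take from both is that a gap between two candidates partly measures how well the test conditions suit each.

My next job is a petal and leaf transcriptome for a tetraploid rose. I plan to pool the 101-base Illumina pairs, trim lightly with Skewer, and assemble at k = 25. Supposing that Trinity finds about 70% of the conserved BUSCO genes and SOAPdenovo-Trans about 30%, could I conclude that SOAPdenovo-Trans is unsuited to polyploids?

Skewer stands where the medium and the gut fluid stood, as the one condition I wouldn't have varied. Trinity, like the polymer in standard fluid, would be seen at its best, since light trimming tends to improve it slightly. SOAPdenovo-Trans would be my newborn cells. At this k it can lose around half its BUSCO recovery on such reads, probably from lingering errors or adapters, and that happens in diploids too. I'd be blaming ploidy without evidence.

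Each assembler needs its own trimming before I conclude anything. I'll run Rcorrector, keep the light trim for Trinity, and prepare SOAPdenovo-Trans's input with Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Keeping only about three quarters of the reads is acceptable. I'll repeat k = 25 to isolate the effect of cleaning, then add k = 21 and multiple k-mers, which can bring it up to Trinity or beyond, and compare BUSCO recovery, complete reading frames and reads mapping back.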